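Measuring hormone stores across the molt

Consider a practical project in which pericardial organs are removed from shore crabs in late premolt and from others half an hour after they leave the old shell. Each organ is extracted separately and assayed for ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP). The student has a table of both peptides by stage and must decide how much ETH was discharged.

Establish that the organs were whole before calculating 1 − (after / before). ETH is concentrated on the anterior and posterior bars, which are easily lost from the fragile organs of molting crabs. Their absence can counterfeit a depletion of around 95%. Steady CCAP does not exclude this, because CCAP is spread through the remaining tissue, and a recovery control must share the target's location. Inspect the bars before extraction, compare only complete organs, and count rejections by stage. Where completeness is unknown, state the amounts, acknowledge possible tissue loss, and omit the percentage.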